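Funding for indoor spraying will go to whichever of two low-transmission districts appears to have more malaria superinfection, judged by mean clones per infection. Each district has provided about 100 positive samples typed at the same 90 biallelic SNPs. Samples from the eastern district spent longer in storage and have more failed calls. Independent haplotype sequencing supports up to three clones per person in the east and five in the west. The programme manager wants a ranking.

The ranking depends on averages of individual estimates, so start there. One haploid clone yields no heterozygous calls, while m unrelated clones yield them with probability 1 − p^m − (1 − p)^m at allele frequency p. Failed calls remove that evidence. With a generous maxCOI, THE REAL McCOIL's categorical method can give homozygous samples very high estimates, particularly those with many missing or minor-allele calls.

If a fraction f of samples are single clones wrongly assigned k, then

inflation of the mean = f × (k − 1).

Were two in a hundred assigned 16, the mean would gain 0.3, enough to reverse a close ranking. The east is more exposed, so a shared generous cap need not cancel the error.

Since k cannot exceed the cap, use each district's independently supported maximum, three and five, with M0 within each. Rerun with other caps and starts, treating jumps in homozygous samples as artifacts. Raise a cap if capped samples exceed the formula's average over their called loci. This remedy rests on simulations, so report whether the ranking survives other plausible caps.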